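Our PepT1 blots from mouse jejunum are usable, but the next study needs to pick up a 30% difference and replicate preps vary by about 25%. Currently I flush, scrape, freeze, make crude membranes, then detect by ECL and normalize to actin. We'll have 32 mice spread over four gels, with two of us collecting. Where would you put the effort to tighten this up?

I'd put most of the effort into collection, since PepT1 varies along the intestine and with feeding and time of day. Take the same measured segment from the ligament of Treitz, within a two-hour window, with consistent food access. Flush with ice-cold saline plus protease inhibitors, and have one person dissect while the other does all the scraping and freezing.

Next, replace actin, which carries over variably into membranes, with a total protein stain, and use a dilution series to find the linear range. Balance groups across prep days and gels, with eight mice and duplicate pooled reference lanes per gel.

First, split one homogenate into three preps and blot each in triplicate to separate prep noise from blot noise. Two groups of 16 give roughly 90% power if total CV, including biological variation, stays at 25%.

Scraping can leave some transporters degraded, though PepT1 may tolerate it. If weaker preps show smaller fragments, pilot washed villi released with cold 2 mM EDTA in PBS (30 minutes) alongside scrapes before collecting the cohort.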